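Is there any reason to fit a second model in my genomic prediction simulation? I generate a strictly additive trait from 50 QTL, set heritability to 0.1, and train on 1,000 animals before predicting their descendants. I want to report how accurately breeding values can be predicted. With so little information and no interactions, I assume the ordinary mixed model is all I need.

Yes, add a tuned random forest. Your settings are just where it can beat GBLUP, and having few, noisy records tends to help its relative standing.

Additivity only tells you that effects sum. It does not make GBLUP's equal prior variance for every marker a good description of 50 QTL. A few of those will be large, and trees can focus on nearby markers.

Reserve one replicate for tuning, then run both models on another 20 or so. Score each by its correlation with the descendants' true breeding values, subtract GBLUP's score within each replicate, and give the average difference and its standard error.

Above all, repeat this at 100 and 5,000 QTL. Expect GBLUP to stay nearly flat while the forest sheds roughly a tenth in correlation across the full range, losing its small lead early. The crossover is known from only one design, so yours may differ.

Don't discard a forest that predicts descendants better than training animals. It fits the training noise, and retraining on true breeding values should reverse that pattern.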